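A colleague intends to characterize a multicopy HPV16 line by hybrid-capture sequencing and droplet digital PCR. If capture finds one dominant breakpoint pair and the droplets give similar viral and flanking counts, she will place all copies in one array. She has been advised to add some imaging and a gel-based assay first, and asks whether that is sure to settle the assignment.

Without those additions, she could credit the locus with copies belonging to a virus-only tandem array. Such arrays coexist with virus-host arrays in W12 subclones despite equally reassuring signs, and droplets count targets regardless of arrangement.

Yes, fiber-FISH and a Southern blot will identify the arrangements and give an approximate split for the culture. They will not locate the other copies, say which cells hold them or exclude a minor array.

She should hybridize viral and flanking probes to stretched, counterstained DNA and score every virus-positive fiber. Spaced viral signals indicate alternating repeats, while long unbroken ones indicate virus-only repeats. Their relative frequency does not measure copy share.

For that, she should blot DNA from the captured passage with a full-length viral probe and a diluted viral standard. One digest uses a non-cutter to expose episomes. Another uses a single-cutter whose predicted junction bands differ from genome length. She should then multiply her droplet total by the fraction of that lane's signal in the junction bands and assign that number to the array.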